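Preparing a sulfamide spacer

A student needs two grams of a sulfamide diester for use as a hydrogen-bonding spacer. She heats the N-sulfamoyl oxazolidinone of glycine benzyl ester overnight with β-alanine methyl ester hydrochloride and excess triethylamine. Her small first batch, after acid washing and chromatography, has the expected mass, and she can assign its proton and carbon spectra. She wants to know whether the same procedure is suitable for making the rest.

Displacing oxazolidinone with an amine is the standard way to make such compounds, and its weakness is the long exposure to hot base. When an amino ester has an acidic hydrogen at a stereocentre, that centre may invert, probably by losing and regaining the proton. Two such partners can give diastereomers of identical mass and two sets of NMR signals. The evidence for this is limited, but it justifies making a sulfamoyl chloride without base and coupling it cold when configuration matters.

Glycine and β-alanine, however, have no stereocentres. A proton removed next to either ester group and then replaced leaves exactly the same molecule. There are no diastereomers to form, and changing to sulfuryl chloride would introduce a corrosive reagent with no stereochemical benefit.

The student should therefore keep her procedure. She should heat the same proportions of reagents until TLC shows that the sulfamoyl oxazolidinone is consumed, wash an organic solution of the product with 1 M hydrochloric acid and brine, and chromatograph. Routine NMR and LC-MS will establish identity and purity.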